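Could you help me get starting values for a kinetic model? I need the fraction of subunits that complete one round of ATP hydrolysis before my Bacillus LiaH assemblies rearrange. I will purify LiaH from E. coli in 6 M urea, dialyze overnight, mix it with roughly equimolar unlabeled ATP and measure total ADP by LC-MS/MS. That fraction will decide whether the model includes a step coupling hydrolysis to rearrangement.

Most people would subtract an ATP-only reaction and divide the remaining ADP by the number of subunits. That treats any ADP delivered with LiaH as product, which matters greatly at one turnover or less. The related Synechocystis PspA can show ATP and ADP after this purification without being given any. Find out whether LiaH does before fitting.

Using fresh reagents, prepare replicate extracts of buffer and of two quantities of LiaH that never saw ATP. Run them straight after a clean solvent blank, ahead of standards and reactions. Then add trace spikes, and improve sensitivity and repeat if those are invisible. Signal above the blanks that scales with LiaH belongs to the preparation and must be measured for each batch. Empty unspiked extracts mean no correction for that batch.

During the experiment, incubate the same batch without ATP, and distribute buffer blanks through the extractions and injections. If those blanks show nucleotide, eliminate the source and rerun. After allowing for spontaneous hydrolysis, try subtracting the untreated ADP per subunit, and give the model that net value.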